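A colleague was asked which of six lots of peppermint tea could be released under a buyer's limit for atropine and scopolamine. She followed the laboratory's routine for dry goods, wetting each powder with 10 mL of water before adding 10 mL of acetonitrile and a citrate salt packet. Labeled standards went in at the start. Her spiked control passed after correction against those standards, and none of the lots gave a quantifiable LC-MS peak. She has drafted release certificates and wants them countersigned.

The certificates should wait until she shows that this preparation can quantify the alkaloids at the buyer's limit. The main concern is the wetting step. Citrate holds the pH near 5 to 5.5, where both compounds are almost entirely charged. Adding water can shrink their peaks considerably, probably because they remain in the lower layer. A contaminated lot could then look clean. Her control does not exclude this, because the labeled standards are lost along with the analytes and the ratio survives.

She should extract fresh 2.5 g portions with 20 mL of acetonitrile and no water, shaking for 30 minutes before salting and cleanup. Alongside them, she should spike blank peppermint at the limit and prepare it wet and dry with matching acetonitrile volumes. Uncorrected areas should decide whether water returns, since support for omitting it is still thin.

Spikes may also dissolve more easily than alkaloids inside weed fragments. Before signing, check a naturally contaminated material against an acidified aqueous methanol extraction, then judge the lots from the repeat measurements.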